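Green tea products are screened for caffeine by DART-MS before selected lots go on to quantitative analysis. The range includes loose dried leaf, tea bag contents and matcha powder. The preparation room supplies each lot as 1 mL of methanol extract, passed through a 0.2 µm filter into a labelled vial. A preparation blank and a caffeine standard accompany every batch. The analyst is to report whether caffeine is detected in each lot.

A result rushed out on the strength of the product names might come from samples needlessly wrapped in paper, with a weak lot reported as negative because of the lost sensitivity. A folded filter-paper cone is useful when actual leaf or powder enters the hot gas, since either can scorch or scatter into the inlet and cause carryover. These samples are filtered solutions, so the solids have already been removed. Use the ordinary glass capillary procedure.

1. Select the laboratory's usual positive-mode helium settings and check the mass calibration. The assignment depends on a correct mass.
2. Wearing gloves, expose a clean, sealed glass capillary. This records what the glass and room air contribute, and gloves keep caffeine on your fingers out of the result.
3. Dip a new capillary in the preparation blank, let it dry and run it. This reveals anything introduced by the solvent, filter or vial.
4. Run the standard in the same way and find protonated caffeine near m/z 195.088. A negative sample means little unless the standard responds. Let the signal return to baseline before continuing.
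5. Dip a fresh capillary a few millimetres into an extract and allow the methanol to evaporate. This leaves a thin film with no droplet to blow off.
6. Hold the coated end in the stream at the position and for the time used for the standard. Make three measurements with separate capillaries, because the response varies with placement.
7. Run a blank after any intense response. If caffeine persists, wait until it clears and dilute that extract, since concentrated solutions can also overload the source.
8. Report a presumptive detection when the ion consistently exceeds a signal-to-noise ratio of 3 and stands clearly above the preparation blank. Refer confirmation and concentrations to LC-MS/MS, because dipping does not deliver a measured amount.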